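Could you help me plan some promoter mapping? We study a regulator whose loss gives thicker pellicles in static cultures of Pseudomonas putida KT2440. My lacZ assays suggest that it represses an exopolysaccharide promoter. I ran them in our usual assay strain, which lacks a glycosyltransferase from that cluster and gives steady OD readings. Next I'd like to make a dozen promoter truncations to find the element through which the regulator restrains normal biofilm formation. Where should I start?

Start by establishing that there is repression to map in cells that make the polysaccharide. A biosynthetic deletion can change a promoter's response to a regulator, so having it in both strains does not make it harmless. You could spend months mapping an effect that is almost absent from normal biofilms.

1. Put the full-length reporter into wild type, the regulator mutant, the glycosyltransferase mutant and the double mutant. The first two determine whether the project goes ahead.

2. Grow independent cultures of all four side by side, statically, as you do for pellicles. Shaking may hide the effect.

3. Harvest and homogenize each entire culture, and confirm that replicate aliquots agree, because clumps can distort the intact strains' readings. Calculate Miller units as 1000 × (A420 − 1.75 × A550) / (minutes × milliliters assayed × OD600). If lumps remain, lyse thoroughly and normalize all four strains to total protein in the assayed lysate.

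4. For each background, calculate activity without the regulator divided by activity with it, and also their difference. Compare the fold changes through the interaction term of a two-way ANOVA on log activity.

5. If the backgrounds agree, your assay strain is a reasonable host for the truncations under these conditions. If repression appears only with the glycosyltransferase missing, rebuild the strains to exclude secondary mutations. Should the pattern hold, report it as background dependent and make no claim that it operates in normal biofilms.

6. If the intact pair barely differs, postpone the truncations and examine other matrix components with deletions and reporters. The thick pellicle could still require your polysaccharide even though the regulator hardly changes its transcription.

The evidence behind this caution is limited to one regulator and promoter in another species, and the mechanism is unproven. Your backgrounds may well agree, but two extra strains cost much less than twelve uninformative constructs.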